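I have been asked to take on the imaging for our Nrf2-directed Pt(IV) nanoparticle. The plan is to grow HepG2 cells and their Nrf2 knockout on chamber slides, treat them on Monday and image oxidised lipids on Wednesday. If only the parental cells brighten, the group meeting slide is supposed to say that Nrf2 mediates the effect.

That wording would overreach. This knockout can stop responding to a Pt(IV) particle yet respond to cisplatin, likely because it activates the prodrug more slowly. Labs don't all agree, so I'll put free cisplatin beside vehicle and particle in both lines. Mostly, I need pellets from each at several times, for total platinum and for mass spectrometry of intact prodrug and freed ligand. No glutathione reading excuses me, because reduction can run through protein cysteines. Until exposure proves comparable, my slide will claim only a missing response.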